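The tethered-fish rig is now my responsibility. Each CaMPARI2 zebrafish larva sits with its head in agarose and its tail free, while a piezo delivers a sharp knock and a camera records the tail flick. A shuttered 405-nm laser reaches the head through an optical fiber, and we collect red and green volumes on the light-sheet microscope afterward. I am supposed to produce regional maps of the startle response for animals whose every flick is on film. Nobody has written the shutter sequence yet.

With a camera on the tail, I could open the shutter the instant the flick ends. That would waste much of the signal. After a short burst, CaMPARI2 tends to label best with light beginning 500-750 ms from the stimulus, whereas a start around 250 ms yields paler, more erratic maps. The lag probably belongs to calcium and the indicator, so neither agarose nor a laser should remove it.

My sequence will be as follows.

1. I will time the shutter from the piezo command, opening it at 750 ms for 250 ms, and verify that with a photodiode. Should I need a narrower window, I can open at 625 ms for 125 ms and accept smaller fold changes.
2. I will set about 1.1 W/cm² at the head and make sure the beam covers the brain.
3. I will look for green fluorescence in my target cells, especially the Mauthner pair, which the line might miss.
4. Each larva will get about 100 knocks at 45-s intervals, taking 75 minutes. Collapsing the light into several long exposures would add noise. The videos will show how much the fish habituate.
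5. Mounted controls will get equal knocks and light, with the shutter closing at the moment of the knock. That accounts for gradual changes in arousal too. Their flick rate has to match the others'.
6. I will warp the volumes onto the atlas, extract the regional red/green ratio R, and calculate log2(R / median control R) for each fish.

These timings come from free-swimming animals, and they have not held uniformly across labs. Before collecting the real dataset, I will run this sequence at 250, 500, 750 and 1,000 ms, mounting about ten fish per setting. I will select on clear, repeatable enrichment in auditory and reticulospinal areas listed ahead of time. If those areas disappoint, I will reexamine the delay before touching laser power.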